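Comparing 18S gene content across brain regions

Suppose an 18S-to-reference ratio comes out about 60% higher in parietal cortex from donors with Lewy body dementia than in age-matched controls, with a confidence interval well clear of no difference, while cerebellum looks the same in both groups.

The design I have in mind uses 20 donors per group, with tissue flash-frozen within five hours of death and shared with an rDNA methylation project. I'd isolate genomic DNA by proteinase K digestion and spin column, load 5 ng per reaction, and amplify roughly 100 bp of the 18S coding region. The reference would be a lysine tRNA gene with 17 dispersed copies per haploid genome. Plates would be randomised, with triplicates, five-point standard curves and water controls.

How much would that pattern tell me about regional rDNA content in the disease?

Consider what the DNA goes through before it is counted. It spends up to five hours in cooling tissue, then is frozen, stripped of protein and sheared on a column. Damage could shift the ratio if it affected the target and reference differently, but explaining your result would require selectively losing nearly 40% of the reference templates in diseased cortex. Genomic DNA is fairly stable over that interval, short amplicons tolerate considerable fragmentation, and 17 dispersed reference copies buffer changes at any one locus. I think that is unlikely.

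The molecules then enter PCR still carrying their methyl groups, which can make GC-rich DNA slightly harder to melt. Newly made copies are unmethylated, however, so the effect does not compound through the run. Your difference is about 0.7 cycle, requiring control 18S templates to be nearly 40% less available than those from cases. Modest methylation differences are unlikely to do that to a short target in thoroughly denatured DNA, and the companion project lets you check for such a relationship.

The cells supplying the DNA may also differ, since diseased cortex can lose neurons and gain glia. That would still be a real difference in tissue rDNA content, although producing 60% by this route alone would require large copy-number differences between the cells lost and those remaining.

You could reasonably conclude that parietal cortex in Lewy body dementia contains about 1.6 times as much 18S rDNA per genome, with no detectable change in cerebellum. The cerebellar result argues against inherited copy-number differences, and comparing cortex-to-cerebellum ratios within donors would test the regional effect directly. The pattern would not distinguish repeat expansion from selective cell survival, or show that the extra copies are intact, transcribed or a cause of disease.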